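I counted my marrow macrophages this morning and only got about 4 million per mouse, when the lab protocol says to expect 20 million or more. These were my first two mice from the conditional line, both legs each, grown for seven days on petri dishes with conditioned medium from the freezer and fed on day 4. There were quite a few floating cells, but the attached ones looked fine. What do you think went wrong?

On a first prep, my best bet is too little marrow going in or weak conditioned medium, though genotype moves to the top if both mice were Cre-positive and the gene supports survival. Some floaters are normal.

- You may have recovered too little marrow. Two femurs and two tibias should give roughly 40 to 60 million nucleated cells. Trim the ends sparingly, flush until the bones are white, and plate about 5 million per 10 cm dish.
- The conditioned medium may be weak, since batches vary and repeated thawing reduces activity. Use a proven batch at 20% or recombinant M-CSF at 20 ng/mL. Feed by adding medium on day 3 or 4, because a full change discards unattached precursors.
- Cells may have stayed on the dish. Give them 10 to 15 minutes in cold PBS with 2 to 5 mM EDTA, and check under the microscope afterwards.
- The deletion may kill developing macrophages, leaving healthy cells that escaped Cre. Blot today's cells for the target, and if it persists, consider deleting after differentiation.

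Next time, count the marrow on day 0 and split both a conditional mouse and a Cre-negative littermate between your medium and recombinant M-CSF. A low starting count implicates dissection, rescue by M-CSF implicates the medium, and a shortfall only in the conditional implicates the gene.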